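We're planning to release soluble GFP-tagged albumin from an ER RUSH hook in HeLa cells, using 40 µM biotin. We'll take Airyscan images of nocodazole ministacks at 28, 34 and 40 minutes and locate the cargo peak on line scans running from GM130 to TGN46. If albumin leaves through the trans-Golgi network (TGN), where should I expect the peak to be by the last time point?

Your scan will assign a single peak to molecules that didn't all start together. Wherever distinct groups are measured as one, the signature of any one group is weakened by the rest. In chromatin genetics, evidence for a transcription factor acting in one cell type can disappear once regions from all the tissue's cell types are pooled.

The signature you want is albumin in the TGN, and what weakens it is albumin at the cis face, probably replenished from the ER. Light microscopy can blur the two into an intermediate peak. Yours may therefore linger at the trans-Golgi at all three times, even if albumin is collecting in the TGN, and you could mistake that for an earlier exit. Results elsewhere are mixed, so treat this as a possibility to verify.

Add time points out to at least 60 minutes. If mixing is responsible, the peak should move towards TGN46 as the ER empties. Prepare a 34-minute sample for immunogold electron microscopy too, and look across more than 15 stacks for separate concentrations in the first cisterna and the TGN. Lastly, place a site for furin, a largely TGN protease, between albumin and GFP. Mostly intact protein in lysates, with only cleaved protein in the medium, would support passage alongside the imaging.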